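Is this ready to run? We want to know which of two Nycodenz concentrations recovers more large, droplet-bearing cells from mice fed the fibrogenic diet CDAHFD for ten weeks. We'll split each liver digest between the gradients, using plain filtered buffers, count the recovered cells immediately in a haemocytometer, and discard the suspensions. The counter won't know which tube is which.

You are starting from diseased tissue, which can bring its own microbes into the cleanest procedure. CDAHFD liver preparations can carry bacteria consistently, probably from the gut, and that is why isolations meant for culture need antibiotics in each buffer from digestion on. The damage comes when a small inoculum has time in warm medium to overrun the cells.

Your experiment ends at the counting chamber. Bacteria may well be there, but you couldn't mistake one for a large cell full of droplets, and both gradients receive the same digest. They won't decide which concentration wins.

Run it with the buffers as written. Expect droplet-rich cells despite the fibrosis. They appear to be stellate cells and are fragile, so resuspend gently, count those with distinct droplets, and compare the two gradients within each liver.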